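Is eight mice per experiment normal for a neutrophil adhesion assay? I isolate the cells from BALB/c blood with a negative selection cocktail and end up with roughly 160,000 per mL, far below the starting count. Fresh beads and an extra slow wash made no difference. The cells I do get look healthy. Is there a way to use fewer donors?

Try depleting the donors' platelets before you bleed them. Mouse neutrophils are often coated with platelets, which lowers recovery from negative selection, and your wash clears only the unbound ones. Under an approved protocol, inject anti-GPIbα intravenously at around 2 µg/g a day ahead, and verify a platelet drop above 90% using CD41. Yield could double or better, with no reported cost to later assays. This is not well established, so run isotype controls and switch only if you recover a larger share of the starting neutrophils without activating them.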